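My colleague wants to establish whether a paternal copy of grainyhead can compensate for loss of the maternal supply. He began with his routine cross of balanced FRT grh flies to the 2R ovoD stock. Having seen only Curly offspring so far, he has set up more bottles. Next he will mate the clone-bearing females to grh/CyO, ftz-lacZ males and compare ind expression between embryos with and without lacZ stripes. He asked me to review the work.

The extra bottles will not deliver the females. This ovoD chromosome is lethal over grh, most likely because its transgene interrupts the gene, although the site is unmapped.

He should rebuild the mothers with hsFLP and with grh opposite a ubi-GFP chromosome bearing the same FRT. Two larval heat shocks on consecutive days, each lasting one to two hours at 37°C, are a reasonable start. After mating to GFP-free fathers, he should select nonfluorescent embryos by hand and only then fix them. Those derive from mutant clones. They will be few, so ind and lacZ should be probed together.

His comparison also needs a safeguard. Half the embryos inherit the balancer, but its stripes may be undetectable without maternal grh, possibly because Grh supports ftz expression. His supposed nulls could then be overcounted up to twofold, with embryos carrying a functional paternal copy mixed in. That would blur the very rescue he is looking for.

He should check that about half of suitably staged, sorted embryos stain. If far fewer do, zygotic genotype remains unknown, and this comparison must wait for a validated marker.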